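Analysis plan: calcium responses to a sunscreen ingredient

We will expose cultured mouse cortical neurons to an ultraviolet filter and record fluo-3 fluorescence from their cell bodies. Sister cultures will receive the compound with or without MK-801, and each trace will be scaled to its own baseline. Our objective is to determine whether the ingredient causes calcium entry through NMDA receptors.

We will test several concentrations and report receptor involvement wherever MK-801 reduces the rise. Cell-body recordings can miss substantial NMDA receptor influx in cerebellar granule cultures, which is reason to check negative results in our cortical cultures.

At each negative concentration, we will measure ten-minute ⁴⁵Ca uptake with and without MK-801. Because the blocker can lower basal uptake, we will compare compound minus vehicle against compound with MK-801 minus MK-801 alone. Reduced evoked uptake will be reported as influx that imaging missed. If neither assay shows a reduction, we will report no detectable NMDA receptor contribution.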